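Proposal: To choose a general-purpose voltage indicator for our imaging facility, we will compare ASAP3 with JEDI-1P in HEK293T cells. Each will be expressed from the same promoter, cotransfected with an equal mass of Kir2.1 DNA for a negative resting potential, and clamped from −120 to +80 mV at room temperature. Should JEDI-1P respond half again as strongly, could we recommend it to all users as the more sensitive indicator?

Review: Both candidates will be judged beside an accessory protein that many users won't add. A shared background makes a comparison fair only if it affects the contestants equally. If it acts on the reporters themselves, the score mixes performance with tolerance of that background.

Here the accessory is Kir2.1, and its effect is unequal. It removes about half of ASAP3's response but only 15–30% of JEDI-1P's. That alone could produce your supposed advantage from two equally sensitive indicators, so the recommendation wouldn't follow.

Kir2.1 shrinks ASAP-type responses and moves their midpoints positive, probably by packing against the voltage-sensing domain. Clamping is no protection, because the suppression requires no ion flow. Since your pipette already sets the voltage, please make the main comparison without the channel. Normalize fluorescence to −120 mV and compare ΔF = F(−120) − F(+80). For users who need hyperpolarized cells, add an arm with chicken Kir2.2, titrating its DNA against measured resting potential. Recommend that pairing only if losses and midpoint shifts are small and the indicators keep their order.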